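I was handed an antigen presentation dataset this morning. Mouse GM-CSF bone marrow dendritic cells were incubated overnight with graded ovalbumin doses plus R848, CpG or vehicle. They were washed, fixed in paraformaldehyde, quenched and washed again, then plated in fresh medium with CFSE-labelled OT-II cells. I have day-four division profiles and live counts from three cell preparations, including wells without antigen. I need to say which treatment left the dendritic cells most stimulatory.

A rushed answer taken from the top ovalbumin dose could call the treatments equal just because the responses have plateaued. I need the whole titration.

Do I also need to worry about suppression? When living GM-CSF dendritic cells share a well with T cells and a TLR7 or TLR9 agonist, they release nitric oxide and prostaglandin E2. Poor division can then hide strong stimulation, and it takes L-NMMA together with indomethacin to reveal it. These cells, though, were fixed and washed before they met a T cell. They cannot keep making either mediator, and whatever they secreted overnight went out with the washes. Inhibitor arms would have no dendritic cell enzymes to act on.

I will therefore do the usual analysis. I will gate live CD4 cells, set the undivided peak from antigen-free wells, and plot division and live counts against ovalbumin dose. Within each preparation, I will compare the dose needed to reach the same response. The treatment needing the least antigen left the most stimulatory cells, and I will report it that way.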